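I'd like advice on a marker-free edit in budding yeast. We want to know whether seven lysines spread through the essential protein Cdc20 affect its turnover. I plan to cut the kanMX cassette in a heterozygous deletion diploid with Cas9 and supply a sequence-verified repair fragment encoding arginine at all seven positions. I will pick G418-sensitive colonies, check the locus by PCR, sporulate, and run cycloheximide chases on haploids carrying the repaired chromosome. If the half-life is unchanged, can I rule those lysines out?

Before any chase, sequence the whole CDC20 allele from the genomic DNA of each haploid you intend to use. Losing G418 resistance shows that the cassette no longer works, and PCR shows that the locus has the expected structure. Neither reads the seven codons, and verifying the repair fragment only establishes what you offered the cells.

My concern comes from CDC24 in budding yeast. Marked linear fragments with dispersed substitutions can replace the deletion marker in a heterozygous diploid and pass PCR, yet the haploids are wild type at one or both of the two sites closest to the 5′ end. Whether this extends to CDC20 or to Cas9 editing is not established, but your screen would miss it in the same way.

Here is how I would proceed.

1. Edit, screen and sporulate as planned. Use a flanking difference or another linked feature, if you have one, to follow the repaired chromosome, as both chromosomes will now give viable spores if the allele is functional.
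2. Amplify the full allele from each candidate haploid and sequence it from end to end.
3. Compare it with the repair fragment, and keep strains with all seven arginines. A position that still encodes lysine is untested in that strain, whatever the half-life.
4. If you repeatedly recover incomplete alleles, clone the complete one into a centromeric vector. Transform the original deletion diploid, sporulate, and select haploids that have both the deletion and the plasmid.
5. Sequence the allele from these haploids too, because a plasmid is not proven to hold on to substitutions any better. Chase them beside wild-type CDC20 on the same vector, as the gene will be away from its locus and its copy number can vary.

Once all seven changes are confirmed, run the chase, and read an unchanged half-life as showing that those lysines are not required for normal turnover under your conditions.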